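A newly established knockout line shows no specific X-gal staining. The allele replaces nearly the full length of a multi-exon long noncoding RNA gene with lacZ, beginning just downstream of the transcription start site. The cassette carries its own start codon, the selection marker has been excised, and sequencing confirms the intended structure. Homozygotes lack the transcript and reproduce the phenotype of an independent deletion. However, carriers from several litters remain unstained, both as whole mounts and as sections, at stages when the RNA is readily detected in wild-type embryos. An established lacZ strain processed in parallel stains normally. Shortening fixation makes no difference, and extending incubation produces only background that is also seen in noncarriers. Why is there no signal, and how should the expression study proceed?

Most likely, the allele's design has given you a good null but a failed reporter. A replacement starting in exon 1 usually stains, but can fail even with the promoter retained. The deletion may have removed enhancers, downstream promoter elements or splicing signals in the first exon or intron, though the mechanism is uncertain. Your controls largely exclude the staining procedure, and the phenotype confirms loss of function without showing that the reporter works.

Start with RT-qPCR for lacZ and the native RNA in heterozygous embryos at a stage of strong expression. Include homozygotes and the established lacZ strain, and use DNase and no-RT controls, since genomic lacZ will also amplify.

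- If lacZ RNA is scarce or absent while the wild-type allele is expressed, lost regulatory or splicing elements are the best explanation. Methylation of the CpG-rich cassette and adjacent promoter is also possible, and bisulfite sequencing would reveal it. Either way, a working reporter will probably require a new allele.
- If lacZ RNA appears in homozygotes but not in your heterozygotes, suspect imprinting, especially if the allele always came from the sire. Stain embryos from reciprocal crosses, since changing the transmitting parent could solve the problem.
- If lacZ RNA is plentiful in unstained carriers, it is probably not being translated. The remaining leader may contain an upstream start codon, or the transcript may be misspliced or retained in the nucleus. Inspect the leader, then use 5′ RACE and lacZ RNA FISH to identify what needs redesigning.

Meanwhile, move the expression study to the native RNA in wild-type embryos. Whole-mount HCR or conventional in situ hybridization works well to about E11.5, and RNAscope on sections suits older stages or low abundance. Your homozygotes are an excellent negative control, provided the probes lie within the deleted region.

If you still need a reporter, keep exon 1 and the first intron and replace from exon 2 onward, giving the cassette its own Kozak sequence and start codon. Use lacZ for staining, or a fluorescent protein or Cre for cell sorting or lineage tracing. Check about five heterozygous embryos against the in situ pattern before expanding the colony.

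Keep the present line for phenotyping, since RNA retained in an exon 2 allele could still function, but measure neighboring genes. If both existing deletions remove an enhancer, their shared phenotype could be independent of the RNA, which an early polyadenylation insertion would help test.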